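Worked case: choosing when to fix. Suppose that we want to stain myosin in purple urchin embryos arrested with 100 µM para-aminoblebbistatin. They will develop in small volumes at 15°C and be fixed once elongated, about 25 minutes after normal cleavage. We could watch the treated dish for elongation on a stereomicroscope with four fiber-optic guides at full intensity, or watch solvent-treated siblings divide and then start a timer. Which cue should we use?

The first cue is more direct, but obtaining it exposes the very material that will be preserved. Observation is passive only if the specimen and its reagents are indifferent to the light. Where an inhibitor is not, waiting for the right moment can destroy the state being waited for.

In this case the watch would run for many minutes, ample time for myosin to recover. The slides could then contain contracting rings labeled as arrested, and we would wrongly infer that myosin concentrates into a tight ring while its motor is inhibited.

The relevant fact has to be learned, because the drug's billing as photostable suggests the opposite. Just 5–7 minutes of this illumination can reverse the arrest with no change of medium, and the ensuing constriction can complete division. The embryos behave as though the drug were inactivated, although lamp heating may also be involved.

We therefore use the siblings. Add the drug about 60 minutes before cleavage, wrap that dish in foil, and keep it away from the lit stage, at the same temperature as the controls. About 25 minutes after they divide, confirm elongation by a quick, dim look at 200–300 µL, discard that sample, and fix the unexposed remainder under low light.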